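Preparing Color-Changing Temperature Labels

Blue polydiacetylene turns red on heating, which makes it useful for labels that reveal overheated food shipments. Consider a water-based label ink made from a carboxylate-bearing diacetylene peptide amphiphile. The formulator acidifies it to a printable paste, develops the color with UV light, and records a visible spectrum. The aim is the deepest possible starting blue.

Choose the pH by polymer formation before considering texture. Thickening with acid can weaken the color, apparently because the reaction requires a packing geometry that stronger assembly does not ensure. Begin at pH 7, even if the ink flows freely, and bracket it with pH 5 and 9. Irradiate 5 mM samples equally, without added salt, and compare absorbance integrated over 400–700 nm. Refine around the strongest signal, checking for a high 640 to 530 nm absorbance ratio, which marks blue polymer. Evidence for this starting pH is limited, so screen every new ink.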